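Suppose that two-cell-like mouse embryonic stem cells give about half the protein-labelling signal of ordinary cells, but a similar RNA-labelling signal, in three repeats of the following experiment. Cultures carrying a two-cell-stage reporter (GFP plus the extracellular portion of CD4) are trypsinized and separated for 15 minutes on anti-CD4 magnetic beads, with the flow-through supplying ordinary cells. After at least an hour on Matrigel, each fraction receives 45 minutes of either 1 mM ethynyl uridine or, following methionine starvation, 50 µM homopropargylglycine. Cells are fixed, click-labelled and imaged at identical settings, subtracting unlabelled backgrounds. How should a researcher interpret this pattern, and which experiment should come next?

Ethynyl uridine enters newly made RNA, while homopropargylglycine replaces methionine in newly made protein. With short pulses, matched imaging and background subtraction, the two signals approximate transcription and translation per cell.

Only the two-cell-like fraction displays CD4 and binds beads, so could capture itself explain the difference? It would have to halve protein synthesis, keep it suppressed after recovery, and leave RNA labelling intact. The tag lacks the cytoplasmic tail through which CD4 signals, the separation lasts just 15 minutes, and both fractions share the trypsinization, recovery and methionine starvation. Brief binding to an inert surface handle is an unlikely source of such a large, selective effect.

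The pattern therefore indicates that two-cell-like cells make protein at roughly half the ordinary rate while maintaining overall RNA synthesis. This points to regulation after transcription, although similar total RNA labelling does not mean that the same transcripts are being made.

The next experiment should be polysome profiling of equal numbers of cells from each fraction, with rRNA measured per cell, to find where translation is limited. Fewer polysomes with more free subunits and 80S ribosomes would indicate reduced initiation, making eIF2α and 4E-BP1 phosphorylation the natural follow-up. Fewer ribosomes with a similar proportion in polysomes would indicate reduced capacity, while retained or heavier polysomes despite lower output would suggest slower elongation.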